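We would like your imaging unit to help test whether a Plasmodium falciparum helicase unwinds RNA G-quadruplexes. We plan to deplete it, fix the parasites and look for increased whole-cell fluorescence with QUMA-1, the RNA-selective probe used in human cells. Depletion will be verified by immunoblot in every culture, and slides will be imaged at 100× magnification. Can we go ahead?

Most reviewers would first ask about failed depletion, but your immunoblots cover that. Our concern is that the choice of substrate is being inferred solely from a probe characterised elsewhere. If its reach widens in a new setting, an effect can be real and still be assigned to the wrong place. Worm researchers face this with the neuronal rab-3 promoter, which can turn on in the ageing gut and make an intestinal effect look neuronal.

Here RNA risks taking credit for DNA. Much QUMA-1 staining in fixed P. falciparum is nuclear and sensitive to DNase, whereas only some is sensitive to RNase. If losing the helicase increased DNA quadruplexes, you could see exactly the brightening you predict and name the wrong substrate.

Because whole-parasite fluorescence overestimates RNA, we need digested samples before we can interpret it. Please send stage-matched, permeabilised slides from both depleted and control cultures. Treat one of each with DNase (about 0.12 U/µl), one with RNases A and T1, and one with buffer, all for an hour at 37°C. We will stain with 1 µM QUMA-1 and verify DNA removal using DAPI. An increase would support an RNA role only if it persists after DNase and disappears after RNase.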